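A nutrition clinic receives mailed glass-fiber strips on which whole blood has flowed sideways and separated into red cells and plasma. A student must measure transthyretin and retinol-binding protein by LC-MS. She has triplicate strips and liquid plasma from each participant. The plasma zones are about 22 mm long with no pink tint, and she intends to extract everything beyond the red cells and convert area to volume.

Her cut begins right at the red-cell edge, where protein recovery is highest.

Question 1: Why does that matter if the plasma looks clean?

Answer: Color can reveal hemolysis, but it does not show how protein is distributed. The first 5 mm can give almost double the protein per area found farther along, for abundant and scarce proteins alike. Including it raises the estimate by roughly a fifth.

Question 2: Which piece should she take?

Answer: She should cut across at 5 and 20 mm from that edge and extract everything between, calibrating its volume per area against the liquid plasma. Yield keeps falling slowly, so small punches or shifting cuts add error. Because few strips support these distances, she should confirm them by comparing unnormalized yields in successive 5 mm sections.

Question 3: What if every protein reads slightly high on one replicate?

Answer: That suggests a strip-wide offset. She should multiply each response by (mean total protein across replicates / that strip's total protein). She should also retain raw values, since scaling across participants erases real differences in total protein.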